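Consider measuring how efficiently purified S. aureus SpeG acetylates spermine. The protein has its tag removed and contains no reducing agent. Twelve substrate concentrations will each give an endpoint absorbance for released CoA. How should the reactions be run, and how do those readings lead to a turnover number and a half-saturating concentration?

Combine spermine pre-incubation with detergent, a low temperature, little enzyme and plentiful acetyl-CoA, added last. The reason follows from what the readings represent.

Each acetyl transfer releases one CoA, so v = [CoA]/t while product accumulates linearly. Rates follow v = V·Sⁿ/(Kⁿ + Sⁿ), where S is spermine concentration, K is half-saturation and n = 1 gives Michaelis–Menten. Turnover is V/[E], and apparent efficiency is V/([E]K).

These quantities describe the enzyme as handled. Relative to adding untreated enzyme last at 37 °C without detergent, the combination raises turnover, lowers K and makes the curve hyperbolic. Efficiency rises over a thousandfold. Spermine binds an allosteric site and might prime the protein. Alternatively, the warm assay might lose active enzyme or exhaust substrate. With the cause unresolved, keep every change:

1. Store 100 µg/mL enzyme at −80 °C with 4 mM spermine in 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100, without albumin. Reserve some without polyamine.
2. Prepare 40 nM monomer in buffer containing 0.4 mM spermine.
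3. Dilute twentyfold into buffer with spermine at 2S, covering S up to 1.5 mM and counting about 10 µM carryover. Test whether waiting changes rates, since no holding time is established.
4. To 50 µL, add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0, making [E] 1 nM. Allow five minutes at 22 °C.
5. Quench with 100 µL of 6 M guanidine-HCl and develop with 100 µL of 0.4 mM DTNB plus 1 mM EDTA, both in 100 mM Tris pH 8.0. Convert 405 nm readings using enzyme-free blanks and thiol standards.
6. Verify linearity at low S, trying less enzyme or time first if it fails.

Isolating pre-incubation's contribution requires assaying the reserved enzyme identically. Include that comparison, fit with n free and fixed at 1, and report the constants with the conditions and addition order.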